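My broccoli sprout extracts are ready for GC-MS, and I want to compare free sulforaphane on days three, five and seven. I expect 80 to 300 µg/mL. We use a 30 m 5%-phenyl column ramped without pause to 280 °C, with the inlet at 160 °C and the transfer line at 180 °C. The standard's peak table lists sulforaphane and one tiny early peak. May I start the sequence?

Not yet, because your cool inlet and transfer line leave the column unprotected. Sulforaphane can decompose there to 3-butenyl isothiocyanate (3-BITC), producing a low hump that peak tables miss.

With helium at 1.5 mL/min, program 1 minute at 60 °C, then 10 °C/min to 150 °C. Stay there for 14 minutes, or longer if elution is incomplete. Finish at 20 °C/min to 280 °C for 10 minutes. Raise the inlet to 225 °C with a 20:1 split and the transfer line to 250–290 °C, since such short exposures do little harm.

Next, scan the standard and follow m/z 113 throughout. If a swell with the 3-BITC spectrum precedes sulforaphane, elute cooler. Your early peak, if it is 3-BITC, reflects only the inlet. With the swell gone, that peak should be under 1% of its area plus sulforaphane's. Then calibrate with an internal standard and start.

Column loss is not well quantified and may be small on your system. Comparing humps and internal standard ratios under both programs will tell you.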